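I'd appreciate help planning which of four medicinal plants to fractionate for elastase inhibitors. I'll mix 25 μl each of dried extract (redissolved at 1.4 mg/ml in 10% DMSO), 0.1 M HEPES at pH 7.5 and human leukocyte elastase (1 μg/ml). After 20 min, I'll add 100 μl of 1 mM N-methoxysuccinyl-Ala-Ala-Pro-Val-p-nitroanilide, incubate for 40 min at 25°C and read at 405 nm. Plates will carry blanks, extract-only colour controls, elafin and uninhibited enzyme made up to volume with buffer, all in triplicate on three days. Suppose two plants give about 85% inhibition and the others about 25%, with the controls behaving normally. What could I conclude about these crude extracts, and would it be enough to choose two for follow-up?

If this screen picked the wrong plants despite normal controls, one unseen cause could be DMSO, which the buffer-only enzyme control lacks. It is 3.3% during preincubation and 1.4% in the final 175 μl. Leukocyte elastase generally tolerates these levels, and every extract carries the same amount. Solvent might shift all the percentages slightly, which matters for the 25% values, but it cannot plausibly create a 60-point gap. Matching DMSO in the control would remove that offset.

A later disappointment could come from tannins, which bind proteins and would pass both the colour and elafin controls. With extract at 200 μg/ml and enzyme at about 0.14 μg/ml, they could well contribute. That would still be real inhibition by the crude extract, however, and identifying its source is the purpose of fractionation. Retesting after polyamide or PVPP treatment would show early whether polyphenols are responsible.

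The result would show that two crude extracts strongly inhibit leukocyte elastase at 200 μg/ml, with half-maximal inhibition probably below that concentration, while the other two are weak. That is enough to choose the stronger pair for dilution series and fractionation, although it does not yet establish selectivity or the potency of any single constituent.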